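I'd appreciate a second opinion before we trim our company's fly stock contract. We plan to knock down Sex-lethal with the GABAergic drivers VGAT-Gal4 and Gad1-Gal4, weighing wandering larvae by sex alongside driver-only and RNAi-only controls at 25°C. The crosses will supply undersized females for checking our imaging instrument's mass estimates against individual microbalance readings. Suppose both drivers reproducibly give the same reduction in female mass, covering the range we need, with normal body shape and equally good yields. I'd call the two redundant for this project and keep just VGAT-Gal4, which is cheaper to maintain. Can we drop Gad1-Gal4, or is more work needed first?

Two drivers giving the same reproducible phenotype would ordinarily be interchangeable as a source of animals, so I'm asking what could make you regret keeping only one. VGAT-Gal4 and Gad1-Gal4 need not label identical cells, and either could reduce female growth through expression outside GABAergic neurons. That would matter if you were claiming where Sex-lethal acts. Here, though, each larva gets its own microbalance reading, which is valid whichever cells made it small.

Could equally light larvae look different to the instrument? Different fat or water content might shift the relationship between outline and mass. But both crosses knock down the same gene and give normal shape over the same mass range, and larval density has little room to vary. I'd expect any difference to be small, and nothing in your goal requires two genetic routes to the same size.

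Then I wonder about supply. Sex-lethal knockdown can disrupt dosage compensation and kill females, but equally good yields rule that out as a practical problem. Effects of the insertions alone are covered by your driver-only and RNAi-only controls, and Gal4's temperature dependence is irrelevant while production stays at 25°C.

Given the results you describe, I'm confident the drivers are redundant for this project. Drop Gad1-Gal4 and keep VGAT-Gal4, with no further work needed.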